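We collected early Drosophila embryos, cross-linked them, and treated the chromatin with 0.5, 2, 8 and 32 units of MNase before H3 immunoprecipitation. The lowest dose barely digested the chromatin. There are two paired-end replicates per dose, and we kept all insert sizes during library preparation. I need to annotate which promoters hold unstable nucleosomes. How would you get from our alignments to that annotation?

Base your search on short fragments from the 0.5-unit digest. Fragile nucleosomes are already cut internally there, so nucleosome-sized profiles show false gaps, while intact particles overwhelm them in all-size profiles.

1. Disable filters that discard short inserts. Split each library into under 140 bp and 140–200 bp, checking that the boundary lies just below the mononucleosome peak.

2. Pool consistent replicates within doses. Convert each class in each digest to counts per million (CPM) of its own total. This exposes the scarce short fragments and needs no spike-in.

3. Calculate depth as fragment count × 170 / mappable genome size. Aim above 240 overall and 1.3 for light-digest short fragments. Near that limit, expect many missed positions.

4. Call candidates from the 0.5-unit short track, and ordinary nucleosomes from the longer class pooled across doses.

5. Require at least five fragments per candidate. To exclude ordinary breakdown products, also require either no overlap with an ordinary nucleosome or at least fourfold more short than mononucleosomal CPM at 0.5 units.

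6. Regress log2(short CPM + pseudocount) on log2(dose), with the median of sample medians as the pseudocount. Remove the slopes' GC trend using LOESS at span 0.1. Strongly negative scores indicate instability.

7. Plot score against ascending rank, scaling both axes from zero to one. Call the low tail fragile until the smoothed curve's slope first drops below one.

8. Annotate promoters with a fragile position within 200 bp upstream of the transcription start site.

Verify that these promoters have a short-fragment peak inside the mononucleosomal trough at 0.5 units. At 32 units, short fragments should instead mirror the ordinary array.

Your H3 pulldown is what ties the signal to histones. The scores cannot give absolute occupancy or distinguish unwrapped nucleosomes from hexasomes or remodeling intermediates.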